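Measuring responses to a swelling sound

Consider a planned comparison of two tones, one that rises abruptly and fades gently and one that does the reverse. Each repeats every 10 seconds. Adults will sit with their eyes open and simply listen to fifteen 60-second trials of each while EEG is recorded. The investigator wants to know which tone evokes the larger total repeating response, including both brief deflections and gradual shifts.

The standard harmonic sum suits this experiment. A response that repeats every 10 seconds appears in the spectrum at 0.1 Hz and its whole multiples. Brief deflections spread over many of these frequencies, so measuring only the lowest would discard part of the answer.

Summing can mislead when listeners continuously rate a sound and the investigator wants only the slow response, since rating can add harmonics. Here the listeners have no task, and brief deflections are part of the quantity sought. The analysis proceeds in the ordinary way.

1. High-pass the continuous recording at 0.02 Hz, deal with blinks and bad channels as usual, and apply an average reference.
2. Cut 60-second epochs beginning at the same point in the sound cycle. Each holds exactly six cycles, which places every harmonic on a frequency bin.
3. Average the epochs in the time domain for each listener and tone. Activity locked to the cycle remains while unrelated activity diminishes.
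4. Fourier transform each average and take its amplitude spectrum, A. The bin spacing is Δ = 1/60 Hz.
5. Choose electrodes and a harmonic range before comparing the tones. For example, use Cz and its frontal neighbors, with every multiple of 0.1 Hz up to a preset limit high enough to cover the brief deflections. Keep these choices identical for both tones.
6. At each selected frequency f, subtract the local background: B(f) = A(f) − [A(f − Δ) + A(f + Δ)]/2. Retain negative values, because setting them to zero biases the total upward.
7. Add B(f) over the fundamental and all selected harmonics, then average across the chosen electrodes.

Each listener now has two totals in microvolts. Compare them with a paired test, and report the mean difference and its confidence interval as the difference in the whole periodic response.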